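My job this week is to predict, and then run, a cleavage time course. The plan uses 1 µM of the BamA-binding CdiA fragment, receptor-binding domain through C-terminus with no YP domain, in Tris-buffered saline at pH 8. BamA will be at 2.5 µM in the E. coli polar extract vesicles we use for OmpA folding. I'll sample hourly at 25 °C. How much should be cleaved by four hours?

My instinct says most of it, since these vesicles contain working BamA. But "working" was defined by one task, and I'm about to set them another. Passing a functional test certifies only the steps that the test involves. A second process can share the protein and still stall at a step of its own.

OmpA is helped into the membrane by BamA's catalytic action. CdiA seems to bind BamA and then make its own way in, which would leave it dependent on the bilayer in a different way. That reasoning only gives me grounds for doubt. The actual answer is an empirical one: this fragment shows no detectable cleavage in polar extract. I'd get a flat line, and might decide that it hadn't refolded out of urea.

A lipid can therefore suit BamA's folding activity and be useless for CdiA. I'll change to DMPC, the best of the saturated C10 to C14 phosphatidylcholines that support cleavage. Its thickness resembles the outer membrane's, though that explanation is unproven. I'll use about 600 lipids per BamA and keep the temperature steady, because DMPC melts near 24 °C. My revised prediction is over 70% cleaved at four hours, with only around a tenth in matched empty liposomes.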